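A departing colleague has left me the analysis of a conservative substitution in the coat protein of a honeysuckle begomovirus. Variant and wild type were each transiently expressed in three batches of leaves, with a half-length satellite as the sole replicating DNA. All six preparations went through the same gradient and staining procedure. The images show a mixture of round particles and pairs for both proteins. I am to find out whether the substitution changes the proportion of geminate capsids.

Before counting, I want to be sure what a pair means here. Pair counts mislead when separately expressed coat protein packages full-length DNA. Two complete shells can then stay together as a double, even if the protein cannot make the geminate interface, and only a straight junction across the whole width marks a real geminate.

These leaves had only a half-length replicon. With that DNA I expect singles and geminates, and an interface failure should show up plainly as a loss of pairs. I can go ahead with the usual count.

1. I will have the image files coded so that I cannot tell which protein I am looking at.

2. I will select fields by a fixed rule across several grid squares, using areas where particles are well spread, and aim for a few hundred particles per preparation.

3. I will count each pair as one geminate, G, and each isolated round particle as one single, I. Broken or overlapping objects will be noted and excluded under the same rule throughout.

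4. I will calculate G/(G + I) for each preparation. For wild-type begomovirus protein with this DNA, somewhat under half is a reasonable expectation. That guide rests on limited evidence, so our own control is the benchmark.

5. After decoding, I will compare the three variant fractions with the three wild-type fractions and report the difference with a confidence interval. The leaf batches are my replicates, because particles from one preparation share its history.

If the fractions agree within a usefully narrow interval, I will write that the substitution is tolerated for geminate assembly with this satellite. A consistently lower fraction would indicate that it reduces the formation or survival of geminates. If the batches scatter too widely to tell, I will ask for more preparations. The images already in hand are enough to start on today.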